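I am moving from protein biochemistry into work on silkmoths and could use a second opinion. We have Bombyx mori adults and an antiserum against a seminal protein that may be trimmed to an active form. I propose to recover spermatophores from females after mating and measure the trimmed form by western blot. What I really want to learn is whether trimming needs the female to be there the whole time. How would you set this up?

Your samples would all have formed inside females, which leaves that question open. Laboratory Spodoptera exigua males complete a spermatophore externally after their mates are removed five minutes into copulation, and their PBP4 protein is cleaved regardless, probably by a male protease. This isn't established in silkmoths, so test it first. Gently separate some pairs at five minutes, keep the males alive, and see whether they finish. If so, blot those spermatophores against virgin male accessory glands, your untransferred reference, and take newly trimmed protein to mean that she need not remain.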